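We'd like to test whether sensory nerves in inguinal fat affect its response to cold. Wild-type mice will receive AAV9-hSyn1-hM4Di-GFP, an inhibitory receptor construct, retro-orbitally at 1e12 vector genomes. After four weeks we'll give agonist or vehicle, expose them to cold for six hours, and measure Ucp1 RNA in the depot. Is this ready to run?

Your interpretation depends on one treatment reaching a whole population. When it bypasses a subgroup, those cells carry on unnoticed. In developing mouse cortex, small tracer injections miss the earliest-born neurons, and assigning every unlabelled cell to another class can reverse the apparent birth order. For you, bypassed fibres would keep signalling, and unchanged Ucp1 could wrongly clear sensory nerves of any role.

I would revise it first. Although most nerves in this fat express synapsin, systemic AAV9-hSyn1 can miss CGRP-positive and tyrosine hydroxylase (TH)-positive axons, even after anti-GFP staining. Nobody knows why, and labs disagree, so check in your own animals.

EF1α reaches both classes with less non-neuronal expression than CAG. To confine the receptor to sensory fibres, use a Cre-dependent EF1α construct in Nav1.8-Cre mice, injecting about 3e11 vector genomes in the PHP.S capsid into the depot. Include Cre-negative controls and score coverage against CGRP and TH staining. Plan on roughly 30% of the targeted axonal area, so a negative result will still be inconclusive.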